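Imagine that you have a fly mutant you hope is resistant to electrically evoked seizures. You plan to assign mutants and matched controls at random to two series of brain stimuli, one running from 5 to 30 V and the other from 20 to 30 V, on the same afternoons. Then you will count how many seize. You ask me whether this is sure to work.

With enough flies, it will settle whether the schedule matters for your mutant. It won't necessarily produce more seizures. AP-2µ knockdown flies seldom seize from the low start and usually do from the high one, probably an effect of the schedule, yet the R168W point mutant seizes about half the time either way. Nor will it separate weak trains from time mounted or monitoring pulses. But one ladder alone could make susceptible flies look resistant, so run both. If more seize from 20 V, report schedule dependence, and don't give the low-start non-responders high thresholds.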